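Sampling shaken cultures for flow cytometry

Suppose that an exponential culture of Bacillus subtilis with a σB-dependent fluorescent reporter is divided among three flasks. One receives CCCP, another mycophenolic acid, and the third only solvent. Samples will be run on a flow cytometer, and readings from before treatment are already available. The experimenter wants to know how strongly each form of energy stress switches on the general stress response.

Each compound needs its own sampling time. CCCP blocks ATP production directly, whereas mycophenolic acid depletes guanine nucleotides, which probably explains its much slower action. In a mother machine, expect half-maximal fluorescence after roughly 20 minutes with 40 µM CCCP and roughly 190 minutes with 60 µg/ml mycophenolic acid. The first response fades and the second persists. Bulk cultures also respond slowly to mycophenolic acid, so a shared 45-minute sample would make it appear nearly inactive.

Exact timings and effective doses may differ in flasks, so begin with a time course. Sample CCCP every 5–10 minutes to catch its peak, and mycophenolic acid every 30 minutes for about 10 hours. Keep cultures dilute with warm, matching medium, because stationary phase itself activates σB.

For each compound, compute (mean fluorescence − baseline)/(maximum − baseline). Read mycophenolic acid where this remains above about 0.9, provisionally at 6–8 hours, and CCCP at its peak. Subtract the time-matched solvent reading, and report the sampling time alongside each value.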